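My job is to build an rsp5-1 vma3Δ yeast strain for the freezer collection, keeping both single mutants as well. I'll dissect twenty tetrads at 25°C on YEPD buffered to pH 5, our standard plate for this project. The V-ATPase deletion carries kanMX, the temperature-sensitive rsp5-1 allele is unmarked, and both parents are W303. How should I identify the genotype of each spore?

The usual fear is losing conditional spores during germination, but 25°C is permissive, so that's covered.

What needs thought is that the easy way to score an unmarked allele borrows a phenotype established on another medium. A conditional mutant fails under a particular combination of circumstances, and keeping the temperature while changing the recipe doesn't guarantee the same failure.

If I simply replicated onto our project plates at 37°C, I'd call everything that grew RSP5. Any mutant that the medium helped would go into the freezer as wild type, and the tetrads would seem short of rsp5-1 spores.

That is what I should expect, because rsp5-1 single mutants grow at 37°C on pH 5 YEPD, although nobody knows why. Doubles with a vma deletion grow very poorly there, so heat sensitivity would seem to occur only alongside kanMX.

I'll first spot the rsp5-1 parent and wild type on buffered and unbuffered YEPD at both temperatures. Provided the mutant fails on unbuffered plates at 37°C, I'll use those to score the G418-sensitive spores. For the G418-resistant ones, I'll confirm poor growth at pH 7.5 and sequence the RSP5 locus, freezing everything from the 25°C masters.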